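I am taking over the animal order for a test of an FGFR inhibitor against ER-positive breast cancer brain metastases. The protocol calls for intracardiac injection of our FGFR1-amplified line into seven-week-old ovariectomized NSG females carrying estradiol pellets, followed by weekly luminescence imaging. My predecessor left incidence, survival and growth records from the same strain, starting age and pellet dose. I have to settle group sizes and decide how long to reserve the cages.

The question is whether those records describe the hosts I will actually use. Borrowed rates can mislead when a project moves from young mice to mice past a year of age. In such animals, a line thought to need estradiol can spread through body and brain without it, even after ovariectomy, and deaths from old age also shrink the cohort.

Our recipients are seven weeks old, with the same hormone treatment as before. My predecessor's figures are therefore the right starting point, and I have no reason to add aged arms or an allowance for age-related losses.

I will run the normal power calculation using the recorded variability and the smallest drug effect worth detecting. Dividing the required number of evaluable mice by the product of recorded survival and incidence among survivors gives the number to inject. The cage booking can follow the existing growth curves. I will randomize to inhibitor or vehicle, retain our tolerability checks and humane endpoints, and confirm brain lesions by blinded histology. My conclusions will apply to young, supplemented hosts.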